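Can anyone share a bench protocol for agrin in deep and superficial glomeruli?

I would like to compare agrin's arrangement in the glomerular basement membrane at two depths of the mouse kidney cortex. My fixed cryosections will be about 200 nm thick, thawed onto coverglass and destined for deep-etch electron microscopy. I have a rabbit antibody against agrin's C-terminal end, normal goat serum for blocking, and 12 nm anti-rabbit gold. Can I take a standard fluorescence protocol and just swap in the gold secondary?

That swap gives very sparse labeling with this antibody in mouse glomerular basement membrane, although fluorescence shows agrin readily. You could wrongly conclude that both sets of glomeruli contain little agrin. Insert unconjugated goat anti-rabbit IgG as a bridge and detect it with anti-goat gold.

Put away the goat serum, since the new conjugate binds goat IgG. It can recognize bovine IgG too, so choose IgG-free bovine serum albumin (BSA). Work at room temperature except where noted.

1. Refix for 20 minutes in 4% paraformaldehyde, wash, and quench in phosphate-buffered saline (PBS) containing 50 mM glycine.
2. Block overnight at 4°C in 2% BSA/PBS.
3. Incubate overnight at 4°C with primary in that buffer, then give three 20-minute PBS washes.
4. Add the bridge, then wash again. Begin with two to three hours at your fluorescent secondary's concentration, and titrate from there.
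5. Incubate for two hours with 12 nm anti-goat gold, diluted 1:15 in blocking buffer.
6. Give three 10-minute washes, fix in 2% glutaraldehyde, and proceed to deep etching.

Carry along a section without primary, and count particles per length of membrane.

A reader replies, "How much can I trust this, and what if my sections are still blank?"

With your antibody and tissue, it reveals agrin's two layers, though I cannot promise a particular increase in counts. Going by antibody size, the bridge adds up to about 10–15 nm between target and particle. Layers roughly 135 nm apart stay distinct, but positions 10–20 nm apart cannot be reliably separated.

If sections stay blank with and without the bridge, test each conjugate on an exposed antigen with a rabbit primary, including the bridge for anti-goat gold. Replace whatever fails there. If everything passes, confirm the agrin primary by fluorescence and make smaller gold your next attempt.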